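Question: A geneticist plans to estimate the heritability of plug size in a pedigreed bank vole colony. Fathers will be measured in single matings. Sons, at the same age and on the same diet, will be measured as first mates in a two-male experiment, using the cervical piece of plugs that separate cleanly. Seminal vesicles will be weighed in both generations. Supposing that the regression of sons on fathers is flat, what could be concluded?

Model answer: The sons' trait is defined by where a shared deposit comes apart. Materials from different sources can stick together more firmly than either holds together internally, so a distinct piece need not have a single origin.

In bank voles, the cervical piece can include both males' material, while the rear piece is only a portion of the second male's. A son's score may thus be his own plug, less whatever was dislodged, plus an unknown amount from his rival. It overstates what remains of his plug and may bear little relation to what he produced. This could obscure a real resemblance to his father, so a flat regression would not show that plug size lacks heritable variation.

Both males' individual masses should be recorded as missing for these potentially mixed plugs, however clean the separation, and the number of exclusions reported. The geneticist should measure sons as she does fathers, in single matings, after at least a week's rest. Alternatively, she could use seminal vesicle mass as a proxy in both generations, after checking that it predicts single-male plug mass in this colony.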